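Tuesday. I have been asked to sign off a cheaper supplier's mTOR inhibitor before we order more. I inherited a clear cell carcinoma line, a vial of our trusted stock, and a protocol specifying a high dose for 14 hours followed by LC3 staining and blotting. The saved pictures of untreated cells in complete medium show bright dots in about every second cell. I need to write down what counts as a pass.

Every second cell is dotted without treatment, which suggests high basal autophagy. An active inhibitor could clear those autophagosomes faster than it makes new ones, so writing "LC3 must increase" might fail a good vial.

I'll run our trusted stock first, at this dose and time, and let three independent runs fix the direction and range. If puncta and LC3-II drop, the new vial must match that drop and abolish phospho-S6. I'll also require that adding chloroquine prevents the drop, because reduced formation or cell loss could otherwise fool me.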